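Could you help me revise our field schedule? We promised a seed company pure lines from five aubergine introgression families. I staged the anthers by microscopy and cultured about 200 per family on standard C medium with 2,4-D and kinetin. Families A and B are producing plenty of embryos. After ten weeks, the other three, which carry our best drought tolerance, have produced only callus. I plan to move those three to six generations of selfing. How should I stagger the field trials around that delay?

Hold off on rescheduling. Callus on C may reflect the medium, and those families could give direct embryos within a month on another.

1. Keep A and B on C.
2. For each remaining family, compare C with 2.2 g/L MS including vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite, without auxin. Use three dishes of 15 vacuolate-stage anthers per medium.
3. Chill buds for 24 hours at 4 °C, sterilise, and plate anthers concave side down. Give eight dark days at 35 °C, then 25 °C with 16-hour diffuse light. After induction, subculture on R medium every 15 days.
4. Record normal embryos and callus separately, ignoring filament growth.
5. For responding families, divide the embryos required by embryos per anther to size production. Allow for losing over half before plants are established, and confirm ploidy and marker homozygosity.

Support for this medium comes from a single family, so success is uncertain. Still, a two-month pilot could save years. Self the donors meanwhile, and fix trial dates afterwards.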